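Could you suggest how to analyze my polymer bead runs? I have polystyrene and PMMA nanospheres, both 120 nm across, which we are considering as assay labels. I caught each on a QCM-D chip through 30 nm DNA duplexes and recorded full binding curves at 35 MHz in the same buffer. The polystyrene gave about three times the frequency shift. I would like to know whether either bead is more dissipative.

Those duplexes hold your beads clear of the surface, where hydrodynamic interactions persist even in sparse layers. Frequency tracks coverage, but ΔD/|Δf| drifts as |Δf|^−0.15, so extrapolating it cannot recover a single-bead value. Triple the binding alone lowers the ratio about 15%.

Zero both channels just before bead capture, and check that log ΔD against log |Δf| has a slope near 0.85 for each material. Then fit ΔD = a|Δf|^0.85 to the rising signals, above the noise, and compare a. Should the slopes disagree, compare ΔD at matching |Δf|.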